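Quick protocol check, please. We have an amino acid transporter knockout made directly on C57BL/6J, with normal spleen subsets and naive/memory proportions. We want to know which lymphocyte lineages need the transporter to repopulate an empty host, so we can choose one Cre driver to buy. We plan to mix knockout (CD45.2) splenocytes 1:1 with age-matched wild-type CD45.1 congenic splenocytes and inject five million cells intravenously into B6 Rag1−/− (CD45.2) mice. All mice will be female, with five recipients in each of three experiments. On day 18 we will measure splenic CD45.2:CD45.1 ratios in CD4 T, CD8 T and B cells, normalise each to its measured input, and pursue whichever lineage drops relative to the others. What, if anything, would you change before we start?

Your readout compares lineages with one another, so anything that affects all knockout cells equally will cancel. Unequal mixing and losses during preparation are largely covered by measuring the input. What we need to find is something that could shift one lineage after injection, independently of the transporter.

The host is an obvious suspect because it shares CD45.2 with the knockout. However, Rag1-deficient mice lack mature T and B cells. Some of their dendritic and NK cells carry CD4, CD8 or B220, but ordinary gating on TCRβ for T cells, and CD19 with IgM for B cells, excludes them. You do not need different recipients.

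Could the cells reject one another? Using females removes male antigens, and making the knockout directly on B6 avoids flanking DNA from another strain, so strong rejection seems unlikely. Normal naive and memory proportions also argue against either donor having a head start. Day 18 should allow substantial T cell expansion, although the B cell ratio will probably say more about survival.

That leaves the competitor. CD45.1 serves as your label, but CD45 is also a phosphatase that regulates antigen receptor signalling, and the conventional congenic strain carries neighbouring genes from a different background. Your donors therefore differ at more than the transporter, and those differences need not affect B cells, CD4 cells and CD8 cells equally.

Suppose CD45.1 B cells persist somewhat less well than ordinary B6 cells. The B cell ratio would rise, and both T cell lineages would appear to drop relative to it, even if the transporter did nothing. Input normalisation cannot remove a bias that develops inside the recipient, and three experiments would simply reproduce it. You could buy the wrong driver on very consistent data.

I would therefore add one arm to each experiment, giving five recipients wild-type CD45.2 splenocytes, ideally from littermates of the knockouts, mixed with the same CD45.1 preparation. Divide each lineage's normalised knockout ratio by its control ratio, and choose the driver from the largest reproducible deficit. I cannot say how large the congenic bias will be, but I am confident this control is worth the mice.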